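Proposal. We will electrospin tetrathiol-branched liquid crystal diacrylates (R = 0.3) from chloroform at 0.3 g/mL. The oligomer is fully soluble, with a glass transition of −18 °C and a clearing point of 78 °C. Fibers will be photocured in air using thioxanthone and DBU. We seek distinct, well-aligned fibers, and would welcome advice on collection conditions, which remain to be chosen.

Review. Branching raises the familiar fear of gelling the batch before spinning, but this oligomer is fully soluble, so it has not gelled. More consequential is that nothing solidifies the deposit except a reaction. In such processes, temperature governs both how quickly structure fades and how soon it becomes permanent, and considering only the first can point the wrong way.

Here, fusion and mesogen relaxation continue until the acrylates gel. The natural choice of a cool drum could prolong that period and cost the authors the fibers they hoped to protect.

Limited, qualitative experience with this chemistry favors a warm collector for both definition and alignment, apparently because the faster cure outweighs the faster flow. I recommend starting with the drum surface near 50 °C under an infrared lamp, the chamber near 26 °C, and 365 nm light at 0.4 W/cm². Include matched unheated runs, and compare the mats by electron and polarized microscopy after a dichloromethane wash.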